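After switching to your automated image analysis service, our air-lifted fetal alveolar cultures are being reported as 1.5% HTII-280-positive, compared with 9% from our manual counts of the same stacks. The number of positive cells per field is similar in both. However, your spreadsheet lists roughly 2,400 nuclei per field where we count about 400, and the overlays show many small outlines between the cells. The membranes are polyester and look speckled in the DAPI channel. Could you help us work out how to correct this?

Our segmentation is most likely counting membrane pores as nuclei. About 36 positive cells out of 400 gives 9%, and the same 36 out of 2,400 gives 1.5%, so please use your manual figure for now.

The fix is to exclude the membrane planes before segmentation and reject objects below about 15 to 20 µm², checking that cutoff against your smallest real nuclei. If the membrane is tilted or the nuclei sit too close to it, size filtering with a nuclear model such as StarDist is safer than cropping.

Please send us five to ten manually counted raw stacks spanning your conditions, plus a DAPI-stained cell-free insert image if possible. The blank should give almost no nuclei, and counts should agree within about 10% before the whole set is reprocessed with fixed settings.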